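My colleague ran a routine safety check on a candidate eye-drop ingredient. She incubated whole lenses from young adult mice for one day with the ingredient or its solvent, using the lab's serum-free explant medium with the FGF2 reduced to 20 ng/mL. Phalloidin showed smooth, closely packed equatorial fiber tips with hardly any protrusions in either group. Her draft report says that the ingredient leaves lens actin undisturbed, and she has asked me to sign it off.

Signing now could clear an ingredient that actually blocks normal protrusions. In a fresh lens, the youngest fibers have smooth hexagonal bases, but slightly older fibers extend lamellipodia posteriorly. Her controls have almost none left for the ingredient to remove.

The likely cause is the FGF2. Although 20 ng/mL seems modest beside an explant differentiation dose, 5–25 ng/mL already suppresses protrusions and draws the tips closer together. A whole mouse lens needs only about 1 ng/mL for a day.

She should repeat the assay with 1 ng/mL in both groups, adding 10 µL of 1 µg/mL stock per 10 mL of medium. She should not omit it, since that deforms the hexagons and brings out extra protrusions and stress fibers. The ingredient also needs its own concentration series in the new medium.

Before scoring, she should align vehicle and freshly fixed lenses at the equatorial fulcrum and confirm that both zones match. The dose rests on limited, mostly qualitative evidence, so any mismatch calls for trying 0, 0.5, 1 and 5 ng/mL.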